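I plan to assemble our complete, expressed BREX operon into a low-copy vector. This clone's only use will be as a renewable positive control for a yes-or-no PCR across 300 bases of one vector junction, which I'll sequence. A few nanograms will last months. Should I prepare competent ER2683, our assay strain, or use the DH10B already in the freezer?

Poor plasmid yield is the usual concern, but any miniprep will cover a few nanograms.

More interesting is that you are propagating something that may tax its host, which gives inactive versions a head start. At least one BREX operon does come back from DH10B with disabling mutations, probably for that reason. For protection assays, you would transform directly into ER2683 to avoid mistaking that damage for a phenotype.

Your PCR, though, needs only two primer sites and the stretch between them, all of which you will have sequenced. A mutation elsewhere could abolish defence without changing the band. Use the frozen DH10B, and keep a clone with the correct junction.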